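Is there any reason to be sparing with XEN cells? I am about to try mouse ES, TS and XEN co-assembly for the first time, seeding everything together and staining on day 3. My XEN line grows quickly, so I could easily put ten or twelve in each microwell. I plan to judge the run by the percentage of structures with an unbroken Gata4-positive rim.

Yes. Too many XEN cells can surround the ES cluster and leave TS outside, and your rim score would call that a success. Use four to five XEN, five to six ES and around fourteen TS per microwell. Count structures where one ES and one TS compartment touch inside the rim.

The dose at which exclusion becomes common is unclear, and labs' results are mixed. Test your lines at five and ten XEN in three repeats, scoring contact and coats. Go higher than five only if that reliably gives more correct structures.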